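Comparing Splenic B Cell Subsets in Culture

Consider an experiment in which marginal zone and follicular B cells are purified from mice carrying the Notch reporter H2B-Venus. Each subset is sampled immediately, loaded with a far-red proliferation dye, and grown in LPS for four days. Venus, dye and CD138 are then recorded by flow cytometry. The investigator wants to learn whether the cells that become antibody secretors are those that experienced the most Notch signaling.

A quick analysis would find dim plasmablasts and wrongly take this as proof of weakly signaled precursors. That inference requires signaled cells to start bright and to lose fluorescence only by dividing. Neither condition can be assumed in B cells, so work through the following steps.

1. Examine each subset before stimulation. Where there are two peaks, gate at the valley and give the dim percentage and the bright peak's median separately. Expect about half of marginal zone cells to fall below typical follicular brightness. These cells nevertheless express abundant Hes1, and their higher Ki-67, Irf4 and Blimp1 suggest a readiness to differentiate.

2. Plot Venus against the proliferation dye after culture. Most cells should fade over successive generations, while a few remain bright.

3. Make the central comparison within a single generation. Divide one dye peak into CD138-negative, intermediate and high cells, and apply the same Venus-low gate to each. The low fraction should grow with CD138. Because these cells have divided equally often, extra divisions cannot account for the trend.

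4. Sort dim and bright cells and assay Hes1 or Dtx1. High expression in dim cells warns against calling them unsignaled, although other pathways can also drive these genes. In plasma cells, Notch2 and its targets decline as well, which supports a true shutdown without revealing the precursor's history.

5. Grow sorted bright and dim founders separately. Compare background-subtracted fluorescence with F0/2^n, where F0 is the background-subtracted starting value and n is the division count. A shortfall suggests additional loss, and an excess suggests new synthesis. Omit generations predicted to lie at or below background.

The supporting evidence is correlative and limited to one reporter line. Accelerated loss and preferential differentiation of dim founders could both contribute, and the last step is a proposed way to distinguish them. Determine the size of the effect in your own cultures.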